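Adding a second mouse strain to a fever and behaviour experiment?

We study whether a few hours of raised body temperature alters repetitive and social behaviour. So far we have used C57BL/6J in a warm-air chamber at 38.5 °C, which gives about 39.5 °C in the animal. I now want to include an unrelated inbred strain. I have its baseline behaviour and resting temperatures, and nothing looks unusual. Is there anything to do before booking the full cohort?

Yes. Find the new strain's chamber setting by working up from several degrees below your present one.

Once a heated mouse stabilizes, body temperature = chamber temperature + a gap. At your target, that gap is around 1 °C for C57BL/6J but around 6 °C for C58/J, which therefore needs only 33.5 °C. At 38.5 °C, C58/J tops 40 °C. With one shared setting, an apparent strain difference in behaviour could simply reflect overheating. Resting values will not warn you, as C58/J is the cooler strain at rest. Nor can you calculate the answer from one gap, which may change with the setting.

Here is what I would take to your vet:

1. Fit two or three pilot mice with transponders and wait at least three days.
2. Set the chamber to about 33.5 °C, with humidity close to 30%.
3. Check each mouse every five minutes, relaxing to every twenty at most once it is steady.
4. Whenever temperatures stall below target, add half a degree to one degree. Back off if any mouse gets close to 40 °C. Distress or a reading of 40.5 °C means immediate removal and cooling.
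5. Settle on a value that keeps all individuals between 39 and 40 °C over the four hours.
6. In every session, give heated mice and controls 0.5 ml of saline at the start, midpoint and end.
7. Cool in four twenty-minute stages: 32 °C, 28 °C, 23 °C and room temperature.
8. Test behaviour only after temperature is back to baseline and the short bout of post-heating grooming is over.

Publish the setting for each strain. The evidence behind my numbers is narrow, covering subcutaneous temperatures in ten-week-old males at one site, so use the pilot to check your own conditions.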